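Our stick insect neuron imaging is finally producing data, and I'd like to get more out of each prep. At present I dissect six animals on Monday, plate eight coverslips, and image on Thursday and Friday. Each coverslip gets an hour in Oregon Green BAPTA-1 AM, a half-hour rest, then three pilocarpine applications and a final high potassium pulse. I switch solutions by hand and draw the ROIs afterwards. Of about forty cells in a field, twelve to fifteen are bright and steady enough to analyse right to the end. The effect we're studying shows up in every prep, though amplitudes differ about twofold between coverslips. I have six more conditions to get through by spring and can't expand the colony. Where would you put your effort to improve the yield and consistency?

I'd put the effort into perfusion first, then into comparing conditions within each coverslip. Your prep is working: twelve to fifteen lasting cells is respectable, and twofold amplitude differences are ordinary with a single-wavelength dye.

- Fit a gravity perfusion line with a small manifold, running at 1 to 2 ml per minute with a steady bath level. This makes drug timing reproducible and reduces movement. Keep pulses identical and allow about five minutes for washout, longer if the baseline hasn't recovered.

- Use your three applications as control, treatment and washout where the treatment allows it. Express the second response relative to the first, and run vehicle coverslips to measure rundown. Use background-subtracted ΔF/F, keeping potassium mainly as a viability check, since treatments can alter that response too.

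- Image more of the cells you already have. A lower magnification objective with good numerical aperture, or plating into a small central drop on concanavalin A, can increase the count without more animals. Smaller drops may also stretch a prep to ten or twelve coverslips.

- Sort the rejected cells in a few existing recordings by cause. If they drift, motion correction may recover them. If they fade, reduce the light, bin the camera and image at 1 to 2 Hz. If they start dim, try fresh dye with 0.02% Pluronic. If they stay dim, look grainy or fade even in unlit fields, compare Cal-520 AM on two coverslips, ending with 5 µM calcimycin to check that the dye still reports calcium. It works in cultured locust neurons, which sequester and expel several other AM dyes, though stick insects may differ.

- Automate ROIs with Cellpose or Fiji on registered images, with fixed inclusion rules. The potassium response helps reveal healthy cells that are dim at rest.

Spend one prep validating the changes, then freeze the protocol. With eight coverslips, you can run all six conditions and two controls each week, rotating them between Thursday and Friday so that culture age doesn't bias the result. Treat each prep as the biological replicate, and budget roughly six to eight weeks, refining that from your present variance. If time gets tight, leave the dye and culture conditions alone, since they already deliver your effect.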